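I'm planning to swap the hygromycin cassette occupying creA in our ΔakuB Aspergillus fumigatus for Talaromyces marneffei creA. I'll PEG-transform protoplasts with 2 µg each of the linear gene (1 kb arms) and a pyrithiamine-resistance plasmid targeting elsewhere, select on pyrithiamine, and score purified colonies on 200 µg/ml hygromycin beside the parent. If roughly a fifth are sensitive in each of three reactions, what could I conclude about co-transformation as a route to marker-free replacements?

Pyrithiamine selects only for the plasmid, so the question is what else could make those colonies lose hygromycin resistance. An integrated cassette is stable, and spontaneous loss wouldn't approach a fifth. With akuB deleted, integration is overwhelmingly homologous, so the 1 kb arms should direct the gene to creA and evict the cassette. Purification deals with mixed nuclei, and the parent shows what resistance looks like. I'd confirm the keepers by junction PCR, as usual.

You could conclude that co-transformation is a practical, reproducible way to make this replacement, succeeding in roughly 20% of selected transformants. The creA locus ends up marker-free, with the pyrithiamine marker remaining elsewhere.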